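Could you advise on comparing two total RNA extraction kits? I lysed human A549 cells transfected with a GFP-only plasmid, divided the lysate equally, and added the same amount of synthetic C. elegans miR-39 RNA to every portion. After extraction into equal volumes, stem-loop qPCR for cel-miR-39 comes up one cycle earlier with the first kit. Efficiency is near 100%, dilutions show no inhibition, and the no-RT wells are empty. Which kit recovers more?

The usual approach is to trust the Ct difference once no-RT wells are clean, and its flaw is that precursor-encoding DNA can give an RT-dependent signal that those wells miss. That would call for DNase if your plasmid encoded the target. However, yours carries only GFP, and the human genome has no cel-miR-39 gene, so the ordinary reading holds. Calculate relative recovery as 2^(Ct second kit − Ct first kit), averaging over replicate extractions. Your one-cycle gap means that the first kit recovers about twice as much of the spike.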